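A neurophysiologist would naturally assume that blocking a calcium channel lets less calcium in. Yet in some dendrites, blocking N-type channels raises it. These channels activate potassium channels that end the voltage spike, so the spike lengthens and more calcium enters by other routes.

A cell biologist may likewise expect bafilomycin, which halts lysosomal digestion, to leave doomed proteins sitting in lysosomes. After prolonged treatment, some collect in the Golgi instead. The same proton pump acidifies that compartment, and inhibiting it probably delays their departure.

In both cases, the measurement combines the intended block with a change in neighbouring machinery.

Worked case

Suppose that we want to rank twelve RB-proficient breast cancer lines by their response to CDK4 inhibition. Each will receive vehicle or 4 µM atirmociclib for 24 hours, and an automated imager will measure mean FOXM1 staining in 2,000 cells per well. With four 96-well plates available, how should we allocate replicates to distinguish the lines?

Replication helps only if the contrast measures what we intend. The intended block here is at CDK4, and the neighbouring machinery is the set of CDKs driving later phases. Like the lengthened spike, a G2/M delay would raise the signal, making a responsive line rank as resistant. Unlike the potassium channels, these kinases are probably hit by the drug directly, so lowering the dose may separate the effects.

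In prostate lines, atirmociclib lowers E2F-regulated proteins at intermediate doses, but several partly recover at 4 µM, probably because other CDKs are inhibited and cells gather in G2/M. Breast lines need checking, and their turning points may differ. Consult the complete CDK profile, then spend the wells on vehicle and seven twofold dilutions in triplicate. Add an RB-deficient line, and record integrated DNA staining and cell number throughout. Rank the lines only at doses that cause neither G2/M accumulation nor substantial inhibition without RB.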